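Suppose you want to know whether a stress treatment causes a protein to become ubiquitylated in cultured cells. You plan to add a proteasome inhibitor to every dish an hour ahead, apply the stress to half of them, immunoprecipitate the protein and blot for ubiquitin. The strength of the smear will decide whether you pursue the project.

**1. Would a blank result rule out the modification?**

No. Pretreatment with a proteasome or p97/VCP inhibitor can suppress stimulus-induced ubiquitylation, as it does for DDB2 in UV-irradiated human cells. With drug in every dish, you cannot distinguish a protein that never responds from one whose response you blocked.

**2. How should the design change?**

Labs get differing results with these drugs, so test yours with four conditions: vehicle, vehicle plus stress, inhibitor, and inhibitor plus stress. Divide each ubiquitin signal by the signal for recovered protein, then divide each ratio by that of unstressed vehicle. Within each pair, subtract the unstressed value from the stressed value to find the induced signal.

**3. Which result would justify keeping the inhibitor?**

A dark smear alone would not, because the drug may build up conjugates without any stress. Look at the increase that stress produces. If it is at least as large with inhibitor as with vehicle, keep the drug at that dose and timing. If it is smaller, omit the pretreatment and judge the project on the drug-free samples.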